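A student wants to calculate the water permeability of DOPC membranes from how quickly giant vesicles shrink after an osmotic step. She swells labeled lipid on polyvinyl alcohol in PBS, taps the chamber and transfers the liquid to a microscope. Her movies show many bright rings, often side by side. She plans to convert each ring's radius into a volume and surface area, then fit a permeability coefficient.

Images like these arise because vesicles in physiological salt grow as crowded, attached hemispheres, which tapping releases in packed groups. Only in low salt does the same tap readily free separate spheres.

1. Can she fit permeability to the touching rings?

She cannot do so reliably. Her calculation assumes a sphere exposed to the new solution on all sides, whereas neighbors distort its shape and cover part of its surface.

2. How should she obtain suitable vesicles?

She should spread little lipid, starting near 1.3 µg/cm², or 5 µl of 1 mg/ml over a 22 mm circle. After vacuum drying and swelling, she should gently pipette 200 µl up and down just above the film without tapping, then transfer by cut tip to a beta-casein-coated chamber. Sonication would produce smaller vesicles with tubules and debris.

3. When can fitting begin?

It can begin once the transferred sample shows isolated, defect-free vesicles of roughly 10 to 100 µm. The suggested load rests on qualitative imaging, so she should lower it and guard against knocks if groups persist.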